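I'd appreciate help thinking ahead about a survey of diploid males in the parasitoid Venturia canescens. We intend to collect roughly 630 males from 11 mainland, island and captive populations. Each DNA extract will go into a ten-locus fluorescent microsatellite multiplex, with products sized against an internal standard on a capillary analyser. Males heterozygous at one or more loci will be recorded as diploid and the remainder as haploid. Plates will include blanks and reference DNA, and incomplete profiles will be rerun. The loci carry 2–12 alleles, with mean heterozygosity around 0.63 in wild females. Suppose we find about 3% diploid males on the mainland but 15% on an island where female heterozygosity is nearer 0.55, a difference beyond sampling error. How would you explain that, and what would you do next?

The assay detects two allele lengths in one extract, so I first ask whether inbred diploids could be homozygous throughout and pass as haploid. With ten independent loci at heterozygosity 0.55, that chance is roughly 0.45 to the tenth power, or 0.03%. Cutting heterozygosity by another quarter for sibling mating raises it to only about 0.5%. That is negligible, and it would understate the island excess anyway.

What if there were no diploids? I would see single alleles, apart from occasional stutter or mixed DNA. Such artefacts would have to affect about one island male in eight while largely sparing the mainland. That seems unlikely with clean blanks and references, and true island diploids should typically show four to six heterozygous loci, unlike an isolated stutter peak.

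That leaves the biology. Sexual Venturia has single-locus complementary sex determination, so fertilised eggs homozygous at the sex locus become males. A small, isolated population loses sex alleles, and mates more often share one. The lower female heterozygosity fits this, although more sibling mating or a higher fraction of fertilised eggs could also raise the diploid share of males.

I would read the difference as real, most likely reflecting sex alleles lost through a founder event or drift with little immigration. Next I would compare allelic richness and differentiation across the 11 populations, check female genotypes for the heterozygote deficit expected from sibling mating, and measure sex ratios. Crosses between unrelated island wasps should yield diploid sons more often than mainland or island-by-mainland crosses if allele loss is the cause.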